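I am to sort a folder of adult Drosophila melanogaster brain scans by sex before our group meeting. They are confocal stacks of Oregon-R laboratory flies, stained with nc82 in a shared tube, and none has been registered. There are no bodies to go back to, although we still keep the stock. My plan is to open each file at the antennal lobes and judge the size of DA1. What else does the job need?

I should start further back in the brain. DA1 is larger in males, but three protocerebral regions carry a stronger statistical signal of male enlargement. They aren't traditional compartments, so I would pass over them even if I worked through the standard ones. Altogether the male-enlarged regions are about 40% bigger, which is visible without registration.

First I need to confirm that these scans qualify. Oregon-R has normal sex determination, so I needn't worry about the male-looking brains of transformer mutant females or females expressing male Fruitless. I'll set aside anything torn or patchily stained. For evenly stained laboratory adults, an observer who knows the landmarks is right essentially every time.

Next I'll learn those landmarks, with known males and females side by side at the same depth. I'll follow the mushroom body peduncle and look at the ring of neuropil around it. I'll find the arch spanning the dorsal protocerebrum above the central complex, then follow it laterally to the junction where it meets the ring. Those three get my attention first. After them I'll look at the pars intercerebralis on the dorsal midline, and finally at DA1 for support. I won't rest a call on any single feature.

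Since I'm new to this, I'll collect about 20 fresh flies of each sex, sort them by external anatomy, and stain and image them identically. A labmate can code the files so that I score blind. That tells me only whether I can do it. Whether this beats glomeruli alone for accuracy hasn't been tested, so I won't claim that at the meeting.

If I miss more than the odd one, I'll keep fresh material separate and labelled while I review landmarks, damage and staining. If I get all or nearly all right, I'll go through the folder in that order and enter a sex for each usable stack.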